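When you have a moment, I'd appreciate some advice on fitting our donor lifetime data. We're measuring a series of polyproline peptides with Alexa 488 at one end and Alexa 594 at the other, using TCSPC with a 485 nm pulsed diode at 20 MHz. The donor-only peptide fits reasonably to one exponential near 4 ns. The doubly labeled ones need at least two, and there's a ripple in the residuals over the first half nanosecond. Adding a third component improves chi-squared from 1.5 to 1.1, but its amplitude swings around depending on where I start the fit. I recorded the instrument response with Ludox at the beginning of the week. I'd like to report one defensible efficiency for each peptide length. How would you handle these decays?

I'd remeasure the instrument response first, because an early ripple suggests drift or scatter that your third component is absorbing.

1. Record Ludox alongside the samples at identical laser settings, with magic-angle detection and counts below 1% of the repetition rate.
2. Reconvolve with a floating time shift. If the ripple persists, check a buffer blank and add a scatter term.
3. Fix one lifetime to the donor-only value, representing missing or bleached acceptor. Fit the remainder with one or two exponentials, or a distance distribution, since cis prolines create real heterogeneity.
4. Report E = 1 − τDA/τD using amplitude-weighted lifetimes, excluding the donor-only component, with uncertainty from replicates and alternative fits.

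For short peptides with lifetimes approaching your resolution, or long ones resembling donor-only, cross-check with sensitized acceptor emission.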